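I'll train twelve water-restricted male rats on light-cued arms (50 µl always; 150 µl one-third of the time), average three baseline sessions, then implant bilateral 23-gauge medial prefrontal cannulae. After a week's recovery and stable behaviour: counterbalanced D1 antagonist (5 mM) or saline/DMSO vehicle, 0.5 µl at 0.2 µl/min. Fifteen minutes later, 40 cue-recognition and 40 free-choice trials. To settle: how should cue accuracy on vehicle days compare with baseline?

Baseline is recorded before surgery, so vehicle days also carry any effect of the cannula tracks, handling and infusion. To lower cue accuracy, these would have to disrupt a well-learned light discrimination. That is unlikely here. The tracks damage only a small part of medial prefrontal cortex, on which a practised cue response depends little, and testing waits for a week's recovery and stable behaviour. A volume of 0.5 µl over two and a half minutes is a routine, gentle infusion, and fifteen minutes allows the rats to settle after handling. The cues, rewards and water restriction remain the same.

Cue accuracy on vehicle days should therefore be about the same as at baseline. With 40 trials, each error is worth 2.5 percentage points, so individual rats may move by roughly five to ten points in either direction, with little change in the group mean. Plot baseline and vehicle accuracy for each of the twelve rats, then estimate the drug effect from the counterbalanced, within-rat comparison of antagonist with vehicle, in which both conditions share the surgery and infusion.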